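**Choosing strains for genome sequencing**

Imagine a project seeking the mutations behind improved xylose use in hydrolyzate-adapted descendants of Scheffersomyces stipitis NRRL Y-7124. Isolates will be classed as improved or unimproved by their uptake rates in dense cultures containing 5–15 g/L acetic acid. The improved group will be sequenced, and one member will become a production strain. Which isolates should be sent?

The mutation search can only be as complete as the classification. In this assay, inocula raised on glucose reveal different improved strains from inocula raised on xylose, so one preculture can wrongly class about half of them as unimproved. Their mutations would never be examined. Raise every isolate and the parent on each sugar, average specific xylose uptake across acid levels, and rank against the parent within each preculture. Sequence the winners from both, recording where each excels. Pick the production strain from that combined group by its volumetric and specific rates in the real hydrolyzate.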